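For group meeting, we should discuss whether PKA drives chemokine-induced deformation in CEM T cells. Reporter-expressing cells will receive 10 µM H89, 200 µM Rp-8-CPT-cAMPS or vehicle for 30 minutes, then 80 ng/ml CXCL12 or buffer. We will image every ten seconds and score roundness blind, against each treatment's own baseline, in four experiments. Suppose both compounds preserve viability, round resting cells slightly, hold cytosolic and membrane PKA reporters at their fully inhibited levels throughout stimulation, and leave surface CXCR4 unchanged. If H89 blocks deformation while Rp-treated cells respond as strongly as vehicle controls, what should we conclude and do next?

We would have two compounds that silence the PKA reporters equally, with only one stopping deformation. Could Rp simply be letting some PKA activity through? As a cAMP competitor it can be overcome, but that should lift the reporters during stimulation, and both stay fully inhibited. A tiny pool invisible to both sensors remains conceivable, although it would have to escape Rp, remain sensitive to H89 and support an entirely normal response. That is a lot to assume.

Could H89 only appear to block the response? Viability and surface CXCR4 are preserved, so cell death and receptor loss don't explain it. Both compounds round resting cells slightly, and we score against each treatment's own baseline, so starting shape is unlikely to produce the difference. Buffer controls show spontaneous shape changes, and imaging every ten seconds makes a missed transient improbable.

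That leaves something H89 does besides inhibiting PKA. At 10 µM it can inhibit several other kinases, including ROCK, which controls the myosin contractility that T cells use to change shape. ROCK is a plausible candidate, but other targets could leave cells equally round. Even if a ROCK inhibitor reproduced the block, we would learn that ROCK is needed without proving that H89 acts through it, and our answer about PKA would stay the same.

We should tell the group that the PKA activity we can measure is not required for CXCL12-induced deformation in these cells, and that the H89 block is very likely off target. The shared rounding may reflect a role for PKA in resting shape, though we hold that more loosely. We will complete the four experiments as designed and, if this pattern holds, present the reporter and shape traces together and stop pursuing PKA as the driver.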